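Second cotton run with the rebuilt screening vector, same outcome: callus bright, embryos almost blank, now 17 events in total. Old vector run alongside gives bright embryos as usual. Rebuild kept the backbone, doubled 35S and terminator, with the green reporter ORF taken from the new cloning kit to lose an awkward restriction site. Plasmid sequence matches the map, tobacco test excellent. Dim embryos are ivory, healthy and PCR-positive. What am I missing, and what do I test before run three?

My best bet is that the kit ORF encodes a different green variant that fades in cotton embryos. Seventeen events with a good parallel control point to the part you changed, and that control shows that doubled 35S works at this stage. Matching the map only shows that you built what you intended, and neither tobacco nor callus tests behavior in cotton embryos.

1. The protein or its targeting may differ. With the same vector and promoter, G3GFP can be bright in cotton callus yet pale in embryos, while sfGFP and Clover stay bright. The cause is unknown, and cultivars may differ. Also, many older plant vectors carry ER-targeted GFP, such as mGFP5-ER, labeled simply as GFP. Kit ORFs are often untargeted and may accumulate much less well in some tissues. Look for an N-terminal signal peptide and C-terminal retention signal in the old one, and restore both if they were lost.

2. The transcript may be poorly expressed or silenced in embryos. The swap could have removed an intron or leader, or changed codon usage or the start context. Restore whatever is missing, or return to the old coding sequence.

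3. The new fluorophore may suit your optics less well. Strong callus expression could conceal a mismatch that becomes limiting in embryos. Check its spectrum against your lamp and filters.

Start today by aligning the actual sequences of both plasmids from promoter to terminator, and identify each variant from its translation. Then put both kinds of callus on the confocal. ER-targeted GFP shows a network and a ring around a dark nucleus, while untargeted GFP usually enters the nucleus.

Next, compare callus and stage-matched embryos from three or four events per vector by imaging at fixed settings and by RT-qPCR, ideally using shared transcribed sequence. An embryo-specific RNA drop with the new vector supports the second cause. If RNA holds up, run a western with an antibody that recognizes the new reporter. Little protein indicates poor translation or stability, while plenty suggests optics or maturation.

For run three, I would use the complete old ORF with the awkward site removed by a synonymous change, keeping the old vector alongside as control and fallback. Clover and sfGFP are good alternatives, but check any replacement in embryos from several events before adopting it. Keep the 17 events growing too, since they may be usable and could become scorable in roots after germination, though you should plan to track them by PCR.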